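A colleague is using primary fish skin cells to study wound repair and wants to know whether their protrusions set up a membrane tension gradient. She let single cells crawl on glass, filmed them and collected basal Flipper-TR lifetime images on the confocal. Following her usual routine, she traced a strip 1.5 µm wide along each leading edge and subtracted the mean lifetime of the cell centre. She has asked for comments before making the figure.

Her strip sits inside a rim that stays high even when actin is arrested, probably because it includes unadhered membrane reading about 0.25 ns above the adhered surface. A positive difference therefore cannot establish a protrusion-driven gradient. She should plot lifetime against distance from the edge and look for a steady decline from roughly 3 to 10 µm. Alternatively, if the cells are long enough, she can subtract matched 10 µm deep regions, front minus rear, so the rims roughly cancel. Either correction is approximate, since thin lamellipodia can mix both surfaces further in.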